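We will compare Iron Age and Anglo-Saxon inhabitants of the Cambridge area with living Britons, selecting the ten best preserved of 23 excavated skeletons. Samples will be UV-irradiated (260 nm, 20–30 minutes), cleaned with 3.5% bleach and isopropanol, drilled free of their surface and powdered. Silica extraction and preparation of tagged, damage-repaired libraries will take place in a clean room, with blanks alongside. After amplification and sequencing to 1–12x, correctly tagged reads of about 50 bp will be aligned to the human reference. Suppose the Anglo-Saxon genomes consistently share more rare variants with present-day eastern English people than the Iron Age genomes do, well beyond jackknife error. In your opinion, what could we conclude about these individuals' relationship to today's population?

Let's follow a piece of bone through the procedure. UV damages exposed DNA but barely penetrates mineral. Bleach destroys surface DNA and may cost us some ancient molecules, but mainly in the layer we then drill away. Isopropanol evaporates, and silica recovers old and new DNA alike. Tags exclude molecules arriving after library preparation, although they would label anything already in the powder. These steps can change our yield, but none should create particular rare English alleles.

So could DNA from excavators or handlers survive and make the genomes look modern? It would align perfectly well, and our blanks would miss it because it arrives on the bone. Damage repair also removes much of the deamination that would help us recognise ancient reads, so we should estimate contamination from mitochondrial mismatches and, in males, the X chromosome.

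Now we size that up. Contamination pulls a genome towards the contaminant in proportion to its share of the reads. Roughly, 2% contamination closes only 2% of the gap between an Iron Age genome and a modern English one. To generate a substantial group difference, we would need much more, and it would have to fall consistently on the Anglo-Saxon skeletons. With well-preserved material, surface removal and identical clean-room processing, a few percent at most is likely, with no evident reason for it to follow period.

We might also worry that a 12x genome reveals more rare variants than a 1x genome. That matters for raw counts, but expressing sharing per callable site or against another population largely removes it, and depth would again have to track period.

We can therefore conclude that these Anglo-Saxon individuals are more closely related to present-day eastern English people than these Iron Age individuals are, with more recent shared ancestry. That fits a lasting contribution from Anglo-Saxon-period populations, although it does not establish direct descent from these individuals or give an ancestry percentage.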